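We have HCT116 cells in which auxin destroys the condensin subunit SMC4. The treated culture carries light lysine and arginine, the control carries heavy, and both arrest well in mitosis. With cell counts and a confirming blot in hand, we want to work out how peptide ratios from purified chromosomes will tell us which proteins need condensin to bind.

For a chromosomal protein, light/heavy = input ratio × relative chromosome recovery × relative abundance per DNA. Combining equal cell numbers fixes only the first factor. Condensin loss appears to weaken chromosomes, bringing the second to roughly 0.5, so unchanged proteins look halved. Dividing by histone H4 may fail, possibly because contaminants do not follow recovery and become 1/0.5 = 2.

The first two factors must therefore be balanced physically. Purify each culture's chromosomes separately, measure their DNA, and combine equal DNA masses. Only then remove leftover mixing error with log2(R_protein/R_H4), where R is light/heavy.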